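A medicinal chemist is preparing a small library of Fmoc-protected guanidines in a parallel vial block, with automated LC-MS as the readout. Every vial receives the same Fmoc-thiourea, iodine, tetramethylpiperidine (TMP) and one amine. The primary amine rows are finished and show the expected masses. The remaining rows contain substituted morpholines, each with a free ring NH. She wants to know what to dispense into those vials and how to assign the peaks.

Give the morpholine rows a large excess of N-ethylmorpholine (NEM) and omit TMP. The reason follows from how each peak arises.

Iodine and base remove the elements of hydrogen sulfide, 33.99 Da, from a thiourea of mass T. The resulting carbodiimide adds a nucleophile of mass N, so:

Neutral mass = T − 33.99 + N.

The intended amine gives product, water gives T − 15.98, and TMP (141.15 Da) gives T + 107.16. Each route's share depends on its rate constant multiplied by the nucleophile's concentration. Primary amines outrun TMP. Against a morpholino NH, however, even this bulky secondary amine competes, and its adducts become the chief byproducts.

Lowering the TMP concentration leaves that route open. NEM closes it, having no NH with which to form a stable guanidine. It is also mild enough to spare Fmoc at the high loadings that improve yield.

Start with 1.1 equivalents of amine in dry dichloromethane, then dispense 1.2 of iodine, 10–20 of NEM and finally 1.0 of thiourea. The evidence comes from morpholino nucleosides, so check a few vials before filling the block.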